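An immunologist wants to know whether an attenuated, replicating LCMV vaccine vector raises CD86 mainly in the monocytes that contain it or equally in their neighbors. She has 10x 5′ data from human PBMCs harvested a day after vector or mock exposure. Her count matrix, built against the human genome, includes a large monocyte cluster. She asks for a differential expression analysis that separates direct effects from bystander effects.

The contrast requires a vector label for each cell, so consider how a count arises. An RNA must be primed, sequenced and assigned to an annotated gene.

Priming appears to be the obstacle, since the kit uses oligo-dT and LCMV RNAs are not polyadenylated. Yet oligo-dT does copy them, possibly from internal sites, although the mechanism is unsettled. In 5′ chemistry, template switching then attaches the cell barcode, and the cDNA is sequenced with everything else. Custom primers would address a step that already works.

Only assignment fails, because her reference contains no vector genes. It follows that she should annotate NP, GP, L, Z and transgene coding sequences in that reference and realign every sample.

Let V be a cell's summed vector UMIs, and call it positive when V ≥ 1. Around a third of monocytes should qualify at a multiplicity of one. Free RNA also enters droplets, so check empty droplets and exposed lymphocytes alongside mocks, raising the cutoff if necessary.

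Within each donor's monocytes, positive versus exposed negative estimates the vector-associated CD86 effect. Exposed negative versus mock estimates the bystander effect. Sensitivity is unknown, so some apparent bystanders may be infected.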